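A compound that fails in a bead-based inhibition assay is easily written off as inactive. Yet some molecular tweezers, which cover lysines to keep proteins apart, work in solution and fail on Sepharose because they adhere to it. In general, a support with plenty of area can become a binding partner for whatever is being tested.

**Exercise**

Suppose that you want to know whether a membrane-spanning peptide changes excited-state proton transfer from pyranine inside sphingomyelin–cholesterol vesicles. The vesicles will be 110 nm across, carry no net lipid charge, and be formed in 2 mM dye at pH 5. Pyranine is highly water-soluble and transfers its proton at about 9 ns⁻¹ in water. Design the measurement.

**Solution**

Notice that the reporter shares a small compartment with an extensive boundary, where individually trivial attractions may combine. The inner leaflet stands in for Sepharose, and pyranine for the tweezers. Unlike the beads, the membrane cannot be omitted, so its contribution must be measured.

In comparable POPC vesicles, trapped pyranine transfers at only about 5 ns⁻¹, probably because it associates with lipid. Sphingomyelin has the same headgroup, which is grounds to suspect a slowdown without establishing one. Any such slowing could be wrongly assigned to the peptide.

Begin without peptide, comparing free dye, unfiltered vesicles and freshly gel-filtered vesicles at matched buffer and pH. If encapsulation matters, only the last should be clearly slower, because external dye dominates the unfiltered signal. Excite near 400 nm, record at 440–470 nm, and fit the initial decay with the rate free between 2 and 12 ns⁻¹. Then compare filtered vesicles with and without peptide. An unchanged rate would not exclude an effect at the surface, which you must test with lipid-tethered dye.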